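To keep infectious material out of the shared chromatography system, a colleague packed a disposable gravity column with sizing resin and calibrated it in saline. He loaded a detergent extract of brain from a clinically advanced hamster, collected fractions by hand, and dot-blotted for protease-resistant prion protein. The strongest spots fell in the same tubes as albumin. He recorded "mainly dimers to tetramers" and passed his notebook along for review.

The assignment should wait for sedimentation. Calibration assumes that particles pass through without binding, whether a pump or gravity drives the flow. In saline, prions apparently lodge on the resin until the extract's micelles arrive and release them near albumin. Adding a scattering detector could reinforce the mistake by measuring the abundant micelles.

He should spin both the original extract and the strongest fraction through velocity gradients alongside monomer and known size standards. One gradient should contain detergent, and sample density should match the top layer so that particles cannot pile up and reaggregate. Dimers to tetramers would barely enter. If the signal travels much farther, he should record the sedimentation bound. Repeating the column with the extraction detergents throughout would also help, since a shift toward the void suggests sticking.

Resistant particles from advanced disease usually fall between hundreds of kilodaltons and several megadaltons. Early-infection and newly amplified samples can instead be largely small oligomers. Experience differs among laboratories, so he must verify this for his resin and preparation.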